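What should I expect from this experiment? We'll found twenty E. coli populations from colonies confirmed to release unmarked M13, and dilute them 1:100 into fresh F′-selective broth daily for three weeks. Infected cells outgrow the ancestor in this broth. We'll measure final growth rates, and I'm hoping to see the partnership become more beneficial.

Many would ask whether the infection will take, but your confirmed founders settle that. The weaker point is the long stretch afterwards, when a dispensable element has to pass from parent to offspring unaided. Occasional failures leave descendants that are free of it, and an early advantage is no guarantee that carriers will stay ahead.

So expect fast-growing populations, many or most of which may yield no phage. The likely reason is that M13 genomes become scarce in established infections and miss some daughters, although resistant hosts remain a possibility. Your growth rates could then suggest a flourishing partnership where there is none.

Selecting for F′ doesn't prevent this disappearance, and neither does the initial benefit. What can prevent it is supplying about 1% uninfected ancestral cells with each transfer. Raise them overnight from frozen stock, dilute 1:100, and mix 2 µl with 2 µl of the evolving culture in 196 µl of broth, allowing for any difference in starting density. Run uninfected lines with the same supplement. At every fifth passage and at the finish, spot filtrates on soft agar seeded with ancestor, following negatives with PCR. Count a line as still producing phage only when its spot is positive, however quickly it grows.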